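A large change in one component becomes a small change once unchanged components are mixed in. Today's reading had a good example. Kidney cells without the protein Rac1 have too much activity of RhoA, a contraction regulator, in the phase preceding division. Grind up a culture containing every phase, and it can look normal.

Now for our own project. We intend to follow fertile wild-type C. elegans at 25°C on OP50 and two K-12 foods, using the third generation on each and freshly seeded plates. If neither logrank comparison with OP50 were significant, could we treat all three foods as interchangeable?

Logrank would be my mixed culture, with young adulthood as the affected phase. Diet at this temperature acts mostly before day 10, and later mortality can even tilt slightly the opposite way. We might dismiss a 15% difference in mean lifespan.

So those p-values would neither show equivalence nor cap the effect. Unlike the cell biologists, I needn't separate anything physically, since every death comes with an age. I'll commit beforehand to the Wilcoxon test, which counts early deaths more heavily, stratifying by trial and correcting for two comparisons. Logrank goes beside it, along with confidence intervals for the Kaplan-Meier mean differences. Were I to add Wilcoxon only afterwards, I'd have to label it post hoc and confirm it in a new trial.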